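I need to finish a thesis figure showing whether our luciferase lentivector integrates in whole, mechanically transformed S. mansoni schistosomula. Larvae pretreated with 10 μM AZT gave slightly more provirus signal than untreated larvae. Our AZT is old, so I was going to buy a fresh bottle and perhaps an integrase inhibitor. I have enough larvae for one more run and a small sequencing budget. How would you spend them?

Spend the larvae on comparing active, DNase-treated vector with the same dose held at 65°C for two hours. That control works without any drug reaching its target. In whole schistosomula, even good inhibitors of reverse transcriptase or integrase, including those needing no activation, can leave the signal level or higher despite integration. This rests on little evidence, but I would expect new bottles to give you another tie. Testing your stocks in mammalian cells would check only the reagents.

Harvest at 24–48 hours and confirm that heating brings early and late cDNA close to background. Preamplify between vector and host retrotransposons with two independent anchor sets, then run vector qPCR. Divide preamplified copies by copies in equally diluted, unamplified DNA. The active group should be clearly higher.

Spend the money on junction sequencing. Demand the vector end plus 30 or more uniquely mapped host bases at mapping quality 30, deduplicate, and merge sites within 250 bases. Show separately the minority with the vector's terminal CA directly against host DNA. Those junctions and a signal abolished by heating make your figure.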